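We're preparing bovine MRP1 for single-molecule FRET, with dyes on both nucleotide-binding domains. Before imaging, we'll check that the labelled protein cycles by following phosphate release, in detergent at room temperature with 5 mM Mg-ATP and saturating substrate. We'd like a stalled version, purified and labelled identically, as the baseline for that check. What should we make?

Stalling a protein usually means disabling one step, and the danger is that a different mechanism keeps producing the signal. That happens when MRP1's catalytic glutamate-to-glutamine mutant is watched by FRET. Deprived of hydrolysis, it opens by reversing closure, and stays shut for only the wild type's 30 seconds or so. A lasting closed reference therefore has to be chosen by measuring occupancy and dwell time for both mutant and vanadate-trapped wild type.

For a bypass to mislead you, though, it has to generate what you measure, and you're measuring phosphate. Reversing closure leaves ATP intact, so it contributes none, however often the domains separate.

Make the usual glutamate-to-glutamine substitution in MRP1's one active ATPase site. Assay it beside wild type at the same protein concentration, and take its phosphate release as your baseline.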